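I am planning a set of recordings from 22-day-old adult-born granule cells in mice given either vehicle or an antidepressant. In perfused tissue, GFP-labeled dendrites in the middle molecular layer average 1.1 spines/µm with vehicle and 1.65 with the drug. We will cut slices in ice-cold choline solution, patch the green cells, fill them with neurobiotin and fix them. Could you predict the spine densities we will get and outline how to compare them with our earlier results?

Expect both groups to come out roughly 45% lower, with the drug-to-vehicle ratio largely preserved. Bright fills reveal thin spines, and slicing can add spines in CA1, so an increase sounds reasonable. However, the CA1 findings concern unpatched neurons of another type. New spines on immature granule cells may retract during slicing or filling, although that mechanism is unproven.

1. Match the baseline. Count filled cells at 22 days and in the middle molecular layer, as you did after perfusion.
2. Multiply each baseline by 0.56. This predicts about 0.62 spines/µm for vehicle and 0.92 for drug. Sampling uncertainty alone allows factors of roughly 0.4 to 0.75, putting vehicle between about 0.44 and 0.83. Protocol differences could widen that range.
3. Measure your own factor, because the evidence for 0.56 is sparse. In a pilot, divide mean filled density by mean perfused density. Hold time since slicing, filling duration and fixation constant from then on.
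4. Image unpatched GFP cells in the same slices. If they fall below perfused cells, suspect slice preparation or fixation. If filled cells fall further, suspect patching or filling.
5. Compare drug with vehicle within each preparation, and never merge filled and perfused counts. This matters most, since comparing filled drug cells at 0.92 with perfused vehicle cells at 1.1 would turn an increase into a decrease. Check whether the ratio remains near 1.5, and calculate power for a difference of about 0.31 spines/µm instead of 0.55.
6. Assess detection separately. Use the same marker at comparable brightness in both groups, because a weak cytoplasmic label can miss spines that a spine-targeted label reveals. If fills are bright and counts remain low, look to the preparation.

Use this starting factor only for young granule cells. It has not been established for mature neurons, other cell types, unpatched cells or dye injected into tissue that is already fixed.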